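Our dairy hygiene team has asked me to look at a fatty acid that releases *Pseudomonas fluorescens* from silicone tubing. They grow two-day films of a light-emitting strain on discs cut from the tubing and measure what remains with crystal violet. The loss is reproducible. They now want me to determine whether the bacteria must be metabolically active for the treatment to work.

Most people would add 0.1% sodium azide, but films could stay responsive and falsely suggest passive removal. *Salmonella* biofilms can need about 6% for two hours. That may not transfer, so I'll test 0.5–10% on our discs, reading light every 15 minutes, and choose the lowest dose that sustains background without stripping biomass. After pretreatment, I'll compare fatty acid with vehicle, keeping azide on half the discs. Release that stops under azide and returns on washout points to active cells. These amounts can kill, so I'll weigh in the hood and rinse before acidic steps.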